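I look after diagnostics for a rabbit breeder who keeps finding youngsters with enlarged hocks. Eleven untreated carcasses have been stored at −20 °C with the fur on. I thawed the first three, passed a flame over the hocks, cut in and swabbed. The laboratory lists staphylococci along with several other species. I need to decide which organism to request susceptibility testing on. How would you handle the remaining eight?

Hold off choosing an isolate, because that list may largely describe the rabbits' skin. Fur shields bacteria from a passing flame, and they can multiply while the body thaws.

For the other eight, thaw in the refrigerator, remove any dirt, and treat each site with 70% alcohol before flaming. Fur holds alcohol and burns readily, so let it dry fully and clear away the bottle and wipes. Flame for 2–4 seconds, enter with a fresh sterile scalpel, and swab the synovium while keeping clear of the skin edges.

Expect fewer mixed plates, though still a fair number. To see what that background looks like, sample an outwardly normal opposite hock first, prepared identically. Staphylococci can be either skin residents or true causes, so favor an isolate that grows pure and abundantly from hocks with lesions and seldom from normal ones. Histology can help with unclear cases, since an outwardly normal hock may be infected too.

Support for this preparation is modest and comes from piglets, so tally the share of your plates that remain mixed.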